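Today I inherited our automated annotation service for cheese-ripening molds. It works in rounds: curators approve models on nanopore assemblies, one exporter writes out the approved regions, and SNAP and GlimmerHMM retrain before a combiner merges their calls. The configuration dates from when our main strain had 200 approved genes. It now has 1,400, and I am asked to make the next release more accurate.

The natural first move is to feed in all the new genes and leave the exporter alone. But it also decides how much flanking DNA trains each intergenic model. Long flanks that hardly hurt SNAP with a small set can cost up to around ten exon points with a larger one, swallowing the curators' gains. GlimmerHMM may even like them, so the merged output could hide the damage.

I'll assess the programs individually, withholding tuning genes plus one test chromosome. The remaining genes go into three exports with 250, 500 and 1,000 bases at each end, with coordinates adjusted and membership identical. After training all six models, I'll predict whole chromosomes and score just the tuning genes' start-to-stop spans. Our combiner needs good exons, so I'll choose by exact matches as fractions of reference and predicted exons.

I have little evidence about what molds prefer, so the winners must hold under resampling before my single final test. Then each program gets its own export setting, which I'll recheck as approvals accumulate.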